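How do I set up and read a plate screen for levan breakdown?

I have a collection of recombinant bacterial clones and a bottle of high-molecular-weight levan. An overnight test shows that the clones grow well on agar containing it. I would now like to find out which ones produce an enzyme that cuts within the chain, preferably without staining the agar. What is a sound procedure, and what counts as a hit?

Count both milky halos and clear ones as provisional hits. It seems natural that destroying a polymer should clear the medium, but partial hydrolysis can make levan agar scatter more light. Even a highly active clone may show nothing except a broad haze. The likely progression is from unchanged to milky to clear as digestion proceeds, although the cause of the haze is untested.

Dialyse your levan to remove small sugars and add it to LB agar at 5 g/L, with 0.5 mM IPTG if your constructs need it. Spot 5 µL of each overnight culture and of an empty-vector strain. If you can, also spot about 20 µg of purified endo-levanase in 5 µL, which may give a clear patch ringed with haze. Leave the plates overnight at room temperature and log the two kinds of zone separately.

Next, confirm the hits by thin-layer chromatography. For candidates and controls, remove plugs from under the growth, from each zone, from its boundary and from remote agar. Melt these at 100°C and put 0.5 µL of each on silica beside levan, fructose, sucrose, 1-kestose and nystose. Working in a fume hood, develop twice with chloroform, methanol and water at 90:65:15 by volume. Reveal the sugars by dipping in water-saturated butanol containing 3% urea and 1 M phosphoric acid, followed by 10 minutes at 120°C.

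Whole levan remains where you spotted it. A series of oligosaccharide spots, absent from remote and empty-vector agar, supports internal cutting. Fructose by itself suggests an exo-enzyme, though lengthy endo-digestion also yields fructose and disaccharide. A liquid time course settles doubtful cases. To rank clones, use initial rates of reducing-sugar release.

The evidence for this pattern covers one enzyme and one levan of around 5 MDa. Secreting hosts, other levans or longer incubations may differ, so take a pilot plate through chromatography before settling your criteria.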